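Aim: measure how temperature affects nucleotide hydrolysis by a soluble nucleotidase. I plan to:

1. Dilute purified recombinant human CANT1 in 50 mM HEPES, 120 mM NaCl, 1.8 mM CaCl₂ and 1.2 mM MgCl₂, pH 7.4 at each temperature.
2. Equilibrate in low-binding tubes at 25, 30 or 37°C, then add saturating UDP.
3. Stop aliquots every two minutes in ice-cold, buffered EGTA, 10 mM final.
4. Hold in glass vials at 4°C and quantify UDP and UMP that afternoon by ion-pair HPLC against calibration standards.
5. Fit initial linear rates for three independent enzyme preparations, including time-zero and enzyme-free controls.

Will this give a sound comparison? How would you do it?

The step I want to examine most closely is the stop, because the samples wait for hours with enzyme that has not been denatured. EGTA binds calcium strongly and magnesium weakly, so a nucleotidase that could use magnesium might keep working in these vials. CANT1, however, depends on calcium, and magnesium does not effectively substitute. With 10 mM EGTA against at most 1.8 mM calcium near pH 7.4, I roughly estimate free calcium in the tens of nanomolar, far below what supports appreciable activity. Chelation releases protons, which could weaken binding, but the stop is buffered, and the cold further slows any residual turnover.

Next I ask whether the measured compounds represent the reaction. UDP is a preferred CANT1 substrate, and the enzyme does not appreciably hydrolyse UMP, so UDP loss should match UMP gain. Measuring both would expose a contaminating phosphatase. Both should be stable for an afternoon at 4°C and near-neutral pH, while the time-zero and enzyme-free controls cover UMP in the stock and spontaneous breakdown. EGTA absorbs little near 260 nm, so it is unlikely to obscure either peak.

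Could something else masquerade as a temperature effect? The pH of HEPES shifts on warming, but you set it at each temperature. Substrate affinity may shift too, but saturating UDP makes the rate insensitive to that. Enzyme decay at 37°C, or calcium phosphate precipitation after extensive hydrolysis, would tend to bend the progress curves, and you are fitting the initial linear portion. Protein adsorption to glass hardly matters, since the reaction runs in low-binding tubes and reaches glass only after stopping.

I would run it as written. I am fairly confident that the risk of continued hydrolysis or temperature-dependent bias is small, and that you will get a sound comparison of rates across these three temperatures.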